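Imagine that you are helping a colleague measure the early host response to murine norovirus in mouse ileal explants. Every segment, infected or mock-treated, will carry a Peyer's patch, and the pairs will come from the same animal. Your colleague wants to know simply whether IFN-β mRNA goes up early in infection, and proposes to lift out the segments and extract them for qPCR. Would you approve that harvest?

Think about when lifting out the tissue lets us down. Ileal explants can release villi into their medium. After eighteen hours with poly-γ-glutamic acid, those loose villi have increased their IFN-β message, while the wall and even the patches show no clear rise. In that experiment, you would be keeping the quiet part and throwing away the response.

Now look at what your colleague is doing. This is early norovirus infection, where both villi and patches raise IFN-β, and the patches raise it more. Every one of these segments has a patch. The strongest responder is therefore in the piece you are holding with your forceps. Some responding villi may stay behind in the well, but you don't need them to find out whether induction occurs.

So homogenize each segment and run your target and reference assays. Take target Cq minus reference Cq, subtract the mock value from the infected value, and raise two to the negative of that difference. That is your fold change. Tell your colleague to harvest exactly as proposed.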